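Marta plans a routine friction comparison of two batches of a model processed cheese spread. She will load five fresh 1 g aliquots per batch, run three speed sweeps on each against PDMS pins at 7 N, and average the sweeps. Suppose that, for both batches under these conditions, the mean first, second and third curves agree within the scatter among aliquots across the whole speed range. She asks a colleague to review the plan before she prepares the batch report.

The reviewer's question is whether averaging would blend curves that really differ. That happens in model spreads of rennet casein and palm fat on PDMS, where the boundary friction peak commonly becomes lower and narrower after the first sweep. The change is smaller when corn dextrin is the only fat replacer. Where the sample drifts like this, the intact spread needs to be represented by the mean first sweep of fresh aliquots, with later sweeps shown apart.

Marta's sweeps, however, agree within replicate scatter, including at the low speeds where the peak lies. This holds for both batches at her chosen load and on her chosen surfaces. Pooling hides no detectable change, whatever the reason for the agreement, so her plan is sound.

She should average the three sweeps within each aliquot, then calculate the mean and standard deviation of the five aliquot curves for each batch. The sample size is five per batch, because sweeps on one loading are repeated readings. The plan is approved, and she should report the pooled curves.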